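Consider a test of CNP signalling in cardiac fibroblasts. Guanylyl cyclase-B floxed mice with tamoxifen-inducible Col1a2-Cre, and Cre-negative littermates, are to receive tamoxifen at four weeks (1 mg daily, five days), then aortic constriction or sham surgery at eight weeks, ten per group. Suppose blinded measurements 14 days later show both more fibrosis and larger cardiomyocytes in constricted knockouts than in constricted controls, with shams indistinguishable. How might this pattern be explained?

The most likely explanation is that CNP acting through guanylyl cyclase-B in fibroblasts restrains fibrosis during pressure overload and indirectly limits cardiomyocyte growth.

The receptor produces cyclic GMP, which opposes fibroblast activation and collagen synthesis driven by signals such as TGF-β and angiotensin II. Deleting it removes that brake. The cardiomyocytes should retain their own receptor, but they respond to their neighbours. Activated fibroblasts release growth factors and stiffen the surrounding matrix, and either could promote hypertrophy. These measurements do not distinguish the two routes.

Tamoxifen and Cre activation can disturb the heart, but a lingering effect is an unlikely explanation here. Both genotypes received the same short course, more than three weeks passed before surgery, and the Cre-positive shams show no extra fibrosis or hypertrophy.

The matching shams also suggest that the pathway is not needed to maintain normal cardiac structure over this period. Its protective role emerges when constriction activates the fibroblasts, with consequences for both the matrix and the adjacent muscle.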